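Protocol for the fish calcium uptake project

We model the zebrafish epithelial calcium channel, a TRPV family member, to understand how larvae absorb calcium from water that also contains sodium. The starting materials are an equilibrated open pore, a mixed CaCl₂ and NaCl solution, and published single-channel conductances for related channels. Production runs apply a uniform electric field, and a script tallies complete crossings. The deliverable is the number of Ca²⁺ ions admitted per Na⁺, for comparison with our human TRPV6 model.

Run both channels at the same effective voltage, about 100 mV or less. Stronger fields give more events but can erase the preference being measured, so a voltage difference can pass for a species difference.

1. Calculate V = fELz from the charge-scaling factor, input field and box height. Identical fields give different voltages in different boxes. For N crossings in time t, conductance is Nq/(tV), using the unscaled ionic charge q.

2. Prepare the force field so that calcium binds realistically. Scale both ions and charged side chains, remove overlapping NBFIX corrections, and refit the calcium radius to a Ca–water oxygen distance of 0.242 nm. Tune f against experimental conductance near 100 mV and validate on unfitted cations or mutants. The CaV1 value of 0.87 with CHARMM36m may not transfer.

3. Collect mixture events by extending runs and adding replicates, allowing tens of microseconds. Doubling the voltage to 200 mV can cost more than tenfold in selectivity, possibly by weakening the Ca²⁺ block or letting Na⁺ slip past. If you need such runs, keep a low-voltage series and never pool the two.

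4. Test the block at every voltage by comparing Na⁺ conductance and filter occupancy with and without Ca²⁺. Linear single-salt currents say nothing about competition between ions.

5. Give raw counts with uncertainty, because rare Na⁺ events dominate the error. Find an exact binomial interval for the Ca²⁺ fraction p, and convert its limits using p/(1 − p).

6. Cross-check with free-energy profiles that include the incoming knock-on ion, since leaving it out can greatly inflate the barrier. The estimate exp(ΔΔG‡/RT) omits the field and other pathways, so it will not predict driven counts.

These voltage guidelines rest mainly on one CaV1 model. TRPV simulations trend similarly, but check this pore's threshold with a second voltage. A simulated collapse does not show that the real channel behaves that way.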